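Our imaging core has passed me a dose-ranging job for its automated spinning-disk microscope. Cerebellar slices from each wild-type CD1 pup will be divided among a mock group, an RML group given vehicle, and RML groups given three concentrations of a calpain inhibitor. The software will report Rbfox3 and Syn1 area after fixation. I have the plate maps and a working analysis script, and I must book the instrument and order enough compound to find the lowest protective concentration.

A dose-response curve needs a gap between mock and vehicle slices, and automated imaging will not open that gap for me. Doubling the six weeks used for overexpressing tissue would probably make every dose look alike. Wild-type slices roughly keep pace with the animal, so I expect prion load to level off around day 77 and detectable loss to wait until about day 140.

First, I will book harvests for days 28, 56, 84, 112, 140 and 168. The dose series and most replicates go into the last two, with day 168 as the primary comparison.

Second, I will order for 24 weeks, which good cultures can survive. Three 1 mL changes a week come to 72 mL of dosed medium per insert, plus overage. I will also start a backup batch in case the first dies midway.

Third, I will fit log10 RT-QuIC seeding activity from vehicle-only infected slices to y = M/(1 + exp(−k(t − h))), where t is time, M the maximum, k the rate constant and h the midpoint. The curve reaches 95% of M at h + ln(19)/k, and I will provisionally allow nine to ten weeks beyond that for degeneration. I will cross-check with protease-resistant prion protein, because the two measures can diverge late.

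Fourth, the script will measure stained area in granule-layer projections and average three fields per slice. Gfap and Iba1 are unreliable early warnings, so they will not trigger a harvest.

Finally, I will fit the dose response only if vehicle slices have lost signal relative to age-matched mocks. Overlap on days 84–112 is expected, while overlap on day 168 makes the run inconclusive.

The evidence for this timing is sparse, and subtler loss could come sooner. I will shorten future runs only if my own early harvests show it, and I will establish the timing afresh for any other genotype, strain, region or species.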